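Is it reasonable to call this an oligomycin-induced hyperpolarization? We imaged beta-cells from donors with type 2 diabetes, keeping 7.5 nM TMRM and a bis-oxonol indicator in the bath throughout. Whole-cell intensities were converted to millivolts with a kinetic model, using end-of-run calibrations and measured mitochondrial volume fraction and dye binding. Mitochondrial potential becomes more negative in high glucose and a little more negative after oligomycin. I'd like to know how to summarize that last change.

Subtract each cell's glucose plateau from its oligomycin plateau, average within donors, and report the mean change in millivolts with a confidence interval across donors. A negative shift can be read as hyperpolarization.

Oligomycin can fake such a response in quench-mode rhodamine 123 recordings, where it dims mitochondrial light that is assumed to stay constant. At 7.5 nM, your TMRM is nonquenching, so you never rely on that assumption. Your calibration also accounts for plasma membrane potential. The whole-cell measurements are suitable as they stand.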